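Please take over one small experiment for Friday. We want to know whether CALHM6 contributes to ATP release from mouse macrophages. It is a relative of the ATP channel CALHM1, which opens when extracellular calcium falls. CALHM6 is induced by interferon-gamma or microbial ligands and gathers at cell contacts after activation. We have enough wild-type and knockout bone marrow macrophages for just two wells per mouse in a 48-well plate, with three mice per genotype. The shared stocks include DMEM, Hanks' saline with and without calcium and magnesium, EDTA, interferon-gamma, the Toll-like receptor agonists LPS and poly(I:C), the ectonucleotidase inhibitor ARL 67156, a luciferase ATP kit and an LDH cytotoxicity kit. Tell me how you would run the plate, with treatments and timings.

My first thought is to induce the channel, remove calcium and measure ATP. But that assay works for CALHM1 because low calcium opens it, and family membership does not guarantee shared gating. What I have on CALHM6 ties it to immune activation and cell contacts.

Would calcium removal be a harmless try anyway? I know that it can open connexin hemichannels, and that macrophages need divalent cations to adhere, which is why EDTA lifts them. I could get plenty of ATP from both genotypes while disrupting the contacts where CALHM6 gathers. That risks a false negative, and I have no spare wells.

Resting versus overnight-activated cells is another option, but it confounds making the channel with using it, and an early pulse of ATP would be gone by morning. It seems better to induce the protein in both wells, then vary an acute stimulus. LPS acts at the surface and can prompt ATP release from macrophages, whereas poly(I:C) needs uptake. I cannot be sure that LPS opens CALHM6, but it keeps the test close to the known biology, and repeated sampling covers my uncertainty about timing.

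So on Wednesday I will seed twelve wells at about 150,000 cells each, dense enough to touch. On Thursday evening all get interferon-gamma at 10 ng/mL for sixteen hours. On Friday I will wash gently into 300 µL of serum-free DMEM, with its normal calcium and 100 µM ARL 67156 to slow ATP breakdown, and allow thirty minutes of settling. One well per mouse then gets LPS at 100 ng/mL, and the other gets vehicle. I will take 20 µL for luciferase just beforehand and at 10, 30, 90 and 180 minutes. Because slight lysis could mimic release, I will measure LDH in the final supernatants.

My comparison is LPS minus vehicle for each mouse, three against three. A smaller rise in knockouts with similarly low LDH would support a contribution, while equal rises would argue only against a large role under this stimulus.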